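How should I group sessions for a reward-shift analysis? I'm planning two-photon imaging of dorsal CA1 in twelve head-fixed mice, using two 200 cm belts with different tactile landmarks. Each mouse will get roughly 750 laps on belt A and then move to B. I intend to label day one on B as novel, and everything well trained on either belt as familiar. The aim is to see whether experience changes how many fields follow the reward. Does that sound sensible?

Keep trained A and trained B separate. CA1 can become predominantly goal-referenced in the second environment where a task is performed, and stay that way after equivalent training. Pooling could average two very different states, while comparing A with early B alone confounds novelty and order.

Treat this as something to check on your rig. The evidence comes from limited tactile-belt work and does not show permanence. Other labs see different behavior, for unknown reasons. In virtual reality, spatial coding can persist with only a small rise in goal coding.

1. Train with a fixed reward, starting half the mice on each belt.
2. Take the baseline before a mouse ever touches its second belt. Returning later may not restore it.
3. Test the second belt on day one and again after about 750 laps. That later test matters most.
4. Retest controls that stay on their first belt, since time and repeated shifts may matter too. If you can add mice, use separate cohorts so that every test is a first reward shift.
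5. At each test, image about 100 laps, shift the reward 100 cm, and image another 100.
6. For cells with reliable fields in both blocks, convert the peak change Δ to d = min(|Δ|, 200 − |Δ|).
7. Set w where a fixed-reward session's shift histogram reaches chance. Label d ≤ w as space-referenced, d ≥ 100 − w as goal-referenced, and everything else intermediate. With w = 15 cm, random remapping puts 2w/200, or 15%, in each referenced class.
8. Report all three fractions per mouse. Approaching half may be intermediate.
9. Confirm without thresholds by correlating population vectors across blocks, aligned first to the belt and then to the reward. Also see whether goal-referenced fields cluster after the reward or span the belt.

If the trained second belt moves back toward baseline, that supports novelty. If it stays biased beyond any change in controls, that supports an effect of history.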